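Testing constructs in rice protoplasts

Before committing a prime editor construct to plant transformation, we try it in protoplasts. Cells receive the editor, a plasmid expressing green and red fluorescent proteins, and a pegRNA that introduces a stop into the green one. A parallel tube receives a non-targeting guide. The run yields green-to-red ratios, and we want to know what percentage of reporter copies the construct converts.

1. Add a tube containing the reporter, the same pegRNA and Cas9 H840A nickase without reverse transcriptase, plus any second nicking guide in use. Targeting alone can lower reporter protein, so comparison with the non-targeting tube tends to exaggerate conversion.
2. Keep this tube even when RT-qPCR is flat, because protein can fall while transcript holds steady. Do not borrow a background value from human cells, as it may differ in rice.
3. Sample fluorescence and DNA together at about 48 hours, so both describe the same moment.
4. Deep-sequence the target and record conversion as perfect intended edits over all aligned reads, with indels apart. This counts edited copies directly.
5. From the non-targeting (N), nickase (K) and editor (P) ratios, calculate background as 1 − K/N and editing-associated loss as about 1 − P/K. The latter has not been validated, so compare it with sequencing across replicates and let the reads decide.
6. Label runs lacking sequencing or the nickase tube "protein reduction only; editing unmeasured, probably lower", so that nobody starts a transformation on an inflated figure.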